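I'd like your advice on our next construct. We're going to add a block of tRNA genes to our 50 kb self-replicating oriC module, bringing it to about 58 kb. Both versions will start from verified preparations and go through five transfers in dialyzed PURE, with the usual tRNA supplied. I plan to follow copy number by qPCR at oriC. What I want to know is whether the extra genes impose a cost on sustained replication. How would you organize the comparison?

A quick comparison of qPCR curves could credit or blame the tRNA genes for changes in DNA that is no longer your intact module. In bulk, the 50 kb kind of circle gives rise to smaller byproducts after about two rounds, and your assay would count any that contain the oriC amplicon.

1. Run the parent with 8% (w/v) dextran 200,000 inside and outside the membrane at every transfer. This suppresses the byproducts over your five rounds.
2. Whether the benefit carries over to a larger circle is unknown, so split the 58 kb stock into duplicate series with and without dextran. Compare all five rounds on one 0.5% agarose gel.
3. If only the dextran lanes stay clean, keep it. If both sets do, it is optional for that construct, but keep monitoring. If dextran lanes develop smaller bands, return to verified DNA and try fewer rounds or compartments.
4. Quantify each full-length supercoiled band against standards, reseed at 50 pM, and sum log2(output/input).
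5. Sequence the endpoints to catch oriC mutations.

Estimate the cost from full-length doublings in clean series run under matching conditions.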